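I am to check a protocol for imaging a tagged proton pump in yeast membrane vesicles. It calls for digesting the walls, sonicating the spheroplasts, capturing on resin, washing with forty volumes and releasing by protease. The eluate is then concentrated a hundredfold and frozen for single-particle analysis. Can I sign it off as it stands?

I notice that the last purification is by tag, and everything afterwards only concentrates. Small impurities can persist through that sequence and dull an image without being individually visible.

Here they would probably be yeast proteins, protease and fragments, and we might abandon the pump as too difficult. For yeast, that is only my suspicion.

Cell-derived vesicles can image poorly despite long washes, and size exclusion can greatly improve contrast and distribution without fractionating them, probably by shedding smaller material. I will add it: 0.5 ml of spun concentrate onto a Superose 6 Increase 10/300, with the void at about 8.5–9 ml pooled, reduced to 30 µl and frozen at once. I will also freeze pre-column eluate at matched vesicle concentration, and keep the column unless that sample gives equally good micrographs and class averages in similar ice.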